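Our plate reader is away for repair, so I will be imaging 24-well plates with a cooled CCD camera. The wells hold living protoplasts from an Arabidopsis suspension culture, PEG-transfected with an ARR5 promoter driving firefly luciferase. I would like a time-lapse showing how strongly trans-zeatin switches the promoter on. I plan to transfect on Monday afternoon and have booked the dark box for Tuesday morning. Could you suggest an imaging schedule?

Move the booking to Monday and transfect early. Luciferase builds up overnight without hormone, and that glow probably hides most of the induction from any detector, although the cells' own genes still respond.

Six hours after the washes, divide the cells into mock and treatment wells, at least four each. Add 200 µM D-luciferin and image every 5 minutes. An hour later, add 1 µM trans-zeatin or mock and continue for up to 10 hours. Compare the integrated light by ratio and difference. Six hours comes from one culture, so also try four and eight.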